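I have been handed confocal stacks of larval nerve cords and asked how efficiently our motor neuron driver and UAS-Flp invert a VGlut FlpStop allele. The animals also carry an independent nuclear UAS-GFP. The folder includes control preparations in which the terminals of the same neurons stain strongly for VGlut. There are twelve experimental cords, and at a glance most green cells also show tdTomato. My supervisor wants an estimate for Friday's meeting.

Can I take the red count at face value? A UAS reporter inside an endogenous gene can stay dark despite GAL4 and Flp, apparently when the cell keeps that gene silent. A VGlut insertion in cholinergic neurons would worry me, and I would want a broad-driver cross before blaming the stock.

These motor neurons stain for VGlut, though, so the host locus is active in the very cells I am scoring. That concern does not apply. The plentiful red cells also show that the allele, driver and Flp work together. I have no reason to order extra stocks or sort cells for PCR.

I will do the ordinary count. I will mark GFP-positive nuclei with the red channel hidden, then score each for tdTomato using one threshold throughout. For each cord, I will divide double-positive cells by GFP-positive cells. On Friday I will show all twelve values with their mean and spread, giving this as our estimate of inversion, with the routine note that fluorescence provides a lower bound.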